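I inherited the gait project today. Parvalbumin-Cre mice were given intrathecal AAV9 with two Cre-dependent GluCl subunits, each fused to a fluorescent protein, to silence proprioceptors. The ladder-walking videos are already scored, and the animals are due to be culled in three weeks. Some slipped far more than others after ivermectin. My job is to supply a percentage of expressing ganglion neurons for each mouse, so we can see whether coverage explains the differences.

I should count by amplified in situ hybridisation for the tag mRNA, and order the reagents now. Anti-GFP would be easier, but these fusions may accumulate too poorly to lift cells clear of background. My percentages would then move with the threshold, probably run low, and blur any relationship with slipping.

I need an eGFP probe that matches our tags, a positive-control probe for RNA quality, and a negative-control probe on matching sections. My cutoff will be the negative-probe mean plus two standard deviations. With a neuronal costain and unchanged imaging settings, I will score at least 300 neurons per animal and take the fraction above that cutoff.

Did any Cre-negative littermates get these viruses? If not, I must inject some, because tissue that never received vector says nothing about expression without Cre.

I will label the result as mRNA for either subunit, since it cannot establish working channels. Nobody has given me a figure for the antibody undercount, and the evidence is only qualitative, so I will save neighbouring sections for comparison.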